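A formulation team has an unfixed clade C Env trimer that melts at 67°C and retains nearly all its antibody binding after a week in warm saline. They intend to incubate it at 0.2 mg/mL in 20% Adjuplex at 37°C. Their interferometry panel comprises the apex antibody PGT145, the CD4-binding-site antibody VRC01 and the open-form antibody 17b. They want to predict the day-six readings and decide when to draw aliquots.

Start with what produces each signal.

1. Divide the protein into closed trimer C, opened or dissociated but folded protein O, and unrecognizable material D, with C + O + D = 1. In the linear range, apex binding roughly follows C, VRC01 follows C + O, and 17b reports open forms within O.

2. The obvious forecast assumes that C slowly becomes O. Apex binding would fade, VRC01 would persist and 17b would rise. Discounting the saline figure would then suggest substantial binding on day six.

3. Carbomer-lecithin instead appears to move unfixed protein into D, by an unknown mechanism. Both PGT145 and VRC01 can become undetectable within three days despite thermostability. Predict background for both on day six. Saponin complexes, by contrast, leave about half after a week.

4. A decay finished by 72 hours needs samples at 0, 2, 6, 12, 24, 48 and 72 hours. Test late ones at the lowest practical dilution.

5. The antibody ratio, C/(C + O), does not reveal D. Calculate each retention separately as 100 × R(t)/R(untreated start).

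6. A flat 17b response fits both all C and all D. Report it directly and use native gels to distinguish them.

7. To slow the loss, change adjuvant or fix 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature. Quench with 50 mM glycine, pH 7.5, remove open forms by antibody affinity and repurify by size exclusion. Titrate fixative against the panel, since apex binding can suffer.

8. Repeat with fixed and unfixed protein together. Melting temperature cannot replace this comparison, and retained binding by fixed protein argues against simple interference.

These expectations rest on few trimers, so the pilot must confirm them at this adjuvant dose. They do not establish failure in animals.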